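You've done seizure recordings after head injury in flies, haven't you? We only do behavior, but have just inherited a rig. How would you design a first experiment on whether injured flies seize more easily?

No, I'm an AI and haven't done recordings myself, but I'd compare electrical seizure thresholds in injured and sham flies 24 hours after your usual injury, matched for age and sex and coded blind.

Learn the rig first on wild type and a bang-sensitive mutant such as bang senseless, which should seize at much lower voltages. Put two tungsten stimulating electrodes in the head, a recording electrode in a dorsal longitudinal flight muscle and a ground in the abdomen. Confirm that single pulses evoke giant fiber responses, then give 300 ms trains of 0.5 ms pulses at 200 Hz. Look for a high-frequency discharge followed by response failure and recovery. Wild-type thresholds are often around 30 V, depending on the rig.

Give each fly one train, because earlier shocks can raise its threshold. Within each group, go down 3 V for the next fly after a seizure and up 3 V otherwise. Start with 25 flies per group, interleaved across three injury batches, and compare the voltages at which half seize.

Mount without anesthesia if you can, and log deaths and failed preparations, since losing the worst-injured flies could hide an effect. While learning, vortex separate injured flies for 10 s at one, three and seven days to see whether another time point looks better.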